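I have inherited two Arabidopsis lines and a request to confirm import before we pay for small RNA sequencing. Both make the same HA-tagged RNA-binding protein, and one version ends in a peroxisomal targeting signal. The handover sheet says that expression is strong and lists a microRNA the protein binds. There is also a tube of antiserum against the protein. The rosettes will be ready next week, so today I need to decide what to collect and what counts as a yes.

My first thought is to look for HA enrichment, but that requires the fusion to last inside the organelle. It could deliver RNA perfectly well and still give a strong total band with next to nothing in peroxisomes. The antiserum is no guarantee, since the protein itself may be scarce there.

So I need RNA as well as protein from each preparation. I will take about 20 grams of fresh leaves per line, keep them out of the freezer, and purify both together. My yes will be the listed microRNA turning up in peroxisomes only with the signal, in independent harvests. For that to count, I need it in both total extracts, and I need similar hydroxypyruvate reductase recovery.

I will reserve most of the peroxisomal protein for a fusion loading series, use a smaller amount for the marker, and write down both.

If cargo arrives, we sequence, faint band or not. If nothing shows, I will report import as unproven and examine whether the tail is buried. With only two proteins as precedent, I cannot assume how ours behaves.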